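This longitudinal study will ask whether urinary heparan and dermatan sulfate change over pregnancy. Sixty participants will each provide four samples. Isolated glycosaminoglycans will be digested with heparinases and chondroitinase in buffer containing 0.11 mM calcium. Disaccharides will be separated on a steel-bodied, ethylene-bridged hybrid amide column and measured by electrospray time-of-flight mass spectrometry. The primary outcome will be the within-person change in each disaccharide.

Every completed digest will receive EDTA to 2.5 mM before it is heated. Heat alone would inactivate the enzymes, but this type of column loses separation relatively quickly when calcium-containing digests are injected without EDTA, and retains it when EDTA is included. The requirement rests on laboratory practice rather than a paired evaluation. Accurate mass cannot compensate for lost separation, because isomeric disaccharides share a mass.

Samples will then be held at 95 °C for 10 minutes and centrifuged for 5 minutes at 3364 × g. Supernatants will pass through a 30 kDa cellulose plate (Millipore MSUN03010) under the same conditions. Polyethersulfone and polypropylene plates are excluded whatever their recovery, since they release abundant PEG-like polymers into water/acetonitrile, and PEG can reduce electrospray response. Filtrates will be combined with an equal volume of acetonitrile in glass for injection.

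Peak areas will be normalized to the internal standard and expressed relative to each participant's first visit. All 240 samples, together with calibrators and quality controls, will receive the same EDTA addition and cellulose filtration.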